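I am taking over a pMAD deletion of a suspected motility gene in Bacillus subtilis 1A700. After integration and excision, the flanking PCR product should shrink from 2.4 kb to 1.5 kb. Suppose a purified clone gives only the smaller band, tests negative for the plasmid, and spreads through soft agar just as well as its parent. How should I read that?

I could say that the native locus has lost 0.9 kb. I couldn't yet say that swimming is independent of the gene. With pMAD in this naturally competent strain, a clone can retain a copy elsewhere, and both PCR results would look just the same. It has only been observed in passing, without an explanation or a rate, so I have no grounds to call it likely. Still, an expressed copy could account for normal spreading.

My first move would be to amplify a short piece from within the missing 0.9 kb, with neither primer outside it or matching a paralog. Alongside it I'd run 1A700 DNA, a water control and an unrelated locus from the clone.

A band wouldn't prove relocation, since parental cells, stray DNA, local duplication or cross-priming could also produce one. I'd restreak, prepare fresh DNA and abandon the clone if it stayed positive. If there is no band and the controls behave, I'll accept the knockout and conclude that the gene is unnecessary for spreading under these conditions.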